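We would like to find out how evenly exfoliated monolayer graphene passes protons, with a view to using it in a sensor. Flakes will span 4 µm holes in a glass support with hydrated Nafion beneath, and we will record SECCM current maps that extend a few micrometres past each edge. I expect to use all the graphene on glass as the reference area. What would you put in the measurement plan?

I would narrow that reference area. In exfoliated monolayer hBN on silicon nitride with hydrated Nafion, some wrinkles conduct protons from holes out over the support and inflate the background. This has not been established for graphene on glass, but excluding wrinkles costs you only a few pixels.

Begin by rejecting devices that leak helium or have a strong Raman D peak. After applying Nafion, take an AFM image broad enough to show adjacent holes, and outline the wrinkles.

During mapping, average only the settled end of each dwell, and confirm that exposed Nafion gives far more current than covered Nafion. Expect bright wrinkles and rims over the holes. In exfoliated graphene, cracks and pinholes do not account for those hotspots, so include them in your assessment of evenness.

Should any pixels over glass exceed the noise, compare them with your outlines. Describe those on a wrinkle leading to a hole separately, without proposing a mechanism, and inspect the rest for leaks or damage. Use only flat graphene on glass, clear of wrinkles and rims, as your reference.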